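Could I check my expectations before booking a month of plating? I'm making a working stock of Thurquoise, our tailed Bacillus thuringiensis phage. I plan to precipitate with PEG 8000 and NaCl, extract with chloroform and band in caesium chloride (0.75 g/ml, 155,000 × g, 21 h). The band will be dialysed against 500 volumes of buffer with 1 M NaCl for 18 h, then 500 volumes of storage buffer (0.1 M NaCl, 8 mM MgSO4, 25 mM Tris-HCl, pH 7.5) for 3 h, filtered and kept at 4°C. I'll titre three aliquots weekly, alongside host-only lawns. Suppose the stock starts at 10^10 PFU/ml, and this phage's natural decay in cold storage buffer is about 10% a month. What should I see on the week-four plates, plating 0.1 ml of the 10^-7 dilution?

Caesium chloride separates phage by buoyant density, so the band comes out sitting in roughly 4 M salt. Dialysis lets those small ions leave while the particles stay behind, and your 1 M NaCl step softens the osmotic drop that can burst tailed phage heads.

Could enough caesium remain to wear down the titre over a month? The first 500 volumes should bring it to roughly 8 mM, and the second to about 0.02 mM at equilibrium. Three hours may not get all the way there, but even with a tenth left unexchanged you would have less than 1 mM. That is a monovalent ion, much like sodium or potassium, in a buffer containing 100 mM NaCl and 8 mM stabilising magnesium. Tailed phages are also commonly stored in the undialysed gradient solution, so this trace should make no difference.

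That leaves the decay you specified. After four weeks, the stock will be at about 9 × 10^9 PFU/ml. The 10^-7 dilution will contain 900 PFU/ml, so 0.1 ml should give about 90 plaques per plate, compared with 100 at the start. The host-only lawns should have none.

Counting noise is roughly ten plaques per plate, so most plates should fall between 70 and 110, and the weekly series may look almost flat even with three aliquots. Go ahead and book the month.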